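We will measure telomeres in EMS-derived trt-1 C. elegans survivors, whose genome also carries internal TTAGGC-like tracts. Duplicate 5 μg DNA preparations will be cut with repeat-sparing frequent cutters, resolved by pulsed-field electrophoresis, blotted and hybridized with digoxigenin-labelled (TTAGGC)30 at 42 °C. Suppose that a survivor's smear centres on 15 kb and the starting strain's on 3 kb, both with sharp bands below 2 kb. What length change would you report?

Frequent cutters reduce most genomic DNA to small pieces while leaving TTAGGC arrays intact. Chromosome ends vary in length and produce a smear, whereas internal tracts lie between fixed restriction sites and produce sharp bands. The shared bands below 2 kb therefore fit internal repeats and should be excluded from sizing. They lie below both smear centres, and pulsed-field electrophoresis readily separates 3 from 15 kb.

Provided the duplicates agree, I would report that the survivor's terminal restriction fragments are about 12 kb longer, roughly a fivefold increase. These approximate sizes include some subtelomeric DNA. In a trt-1 background, this lengthening is consistent with telomerase-independent telomere maintenance.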